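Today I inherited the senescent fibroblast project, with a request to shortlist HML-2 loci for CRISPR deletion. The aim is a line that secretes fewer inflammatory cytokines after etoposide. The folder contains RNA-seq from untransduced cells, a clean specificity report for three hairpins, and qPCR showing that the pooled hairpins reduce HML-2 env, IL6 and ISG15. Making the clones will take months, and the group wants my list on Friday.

The usual move is to rank HML-2 loci by expression and delete the top few, but that assumes the hairpins lowered HML-2 alone, and nobody checked. Retroviral double-stranded RNA feeds interferon and NF-κB signaling, which can drive other retroviral promoters. Distant families could have fallen too, unseen by the specificity report. I might spend months deleting loci that supply little of the active RNA.

So my first job is to measure the breadth of the knockdown. From the RNA-seq I'll take about five other families that are abundant or induced by etoposide, deliberately including some unlike the guides. I'll align and cluster their copies, put primers where each cluster is most uniform, and reject pairs that amplify HML-2.

I need each hairpin on its own, in untreated and senescent cells. The panel goes on the same plate as HML-2, with no-reverse-transcriptase wells. I'll compute what remains as 2^(−ΔΔCt) against reference genes and the non-targeting line. A loss of a quarter would matter to me, so I'll call a family spared only if its whole confidence interval lies above 0.75.

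If all are spared, I can proceed with HML-2, noting which families I tested. If some fall, our result becomes lower inflammation with several families reduced. HML-2 might still be the initiator, but I couldn't assume it is the main source. Before ranking loci, I'd immunoprecipitate double-stranded RNA and quantify each affected family over input. I'd also reverse-transcribe each strand separately, since our env signal could be mostly antisense.

Support for this kind of spread is slim, and it might reflect off-target silencing. Agreement among hairpins would count against that explanation, though not against feedback. An unvalidated check is to inhibit interferon or NF-κB in controls and restore signaling in knockdowns, looking for the other families to fall and rise respectively.

On Friday I'll present the panel design and mark any shortlist as provisional.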